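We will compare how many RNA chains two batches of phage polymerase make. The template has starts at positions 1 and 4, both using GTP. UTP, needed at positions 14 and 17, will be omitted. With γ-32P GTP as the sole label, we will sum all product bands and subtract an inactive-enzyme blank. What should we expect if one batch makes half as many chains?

Review: Many readers would worry that longer RNAs shine more brightly, but the γ label marks each chain only once, at its 5′ end.

More interesting is that different products can share a band, which invites counting both as the expected one. In selections for self-cleaving DNA, for instance, folded intact strands can run with cut ones and inflate apparent activity. Here, RNA from position 4 could leak through to 17 and match the 13-nucleotide product from position 1, exaggerating upstream initiation.

That may well happen, but it misleads only when bands are assigned to starts. This proposal adds them together, and a chain that moves from the short band to the long one contributes the same signal. Expect half the summed signal from the weaker batch, and proceed as written.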